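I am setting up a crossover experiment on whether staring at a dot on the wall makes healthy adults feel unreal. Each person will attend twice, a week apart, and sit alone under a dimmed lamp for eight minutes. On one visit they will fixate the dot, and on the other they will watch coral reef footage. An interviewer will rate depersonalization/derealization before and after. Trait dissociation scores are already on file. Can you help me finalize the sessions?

Replace the reef footage with a neutral factual article, keeping the lamp, room and duration identical. Watching passively, alone in dim light, can itself produce detachment in average and high dissociators. Even within one person, you would be subtracting one induction from another and understating the dot's effect.

Counterbalance visit order and model ratings as condition × time × trait, allowing for repeated measures. Score absorption separately, since reading can raise it. Support for reading is still limited, so check that detachment stays level during that visit at low, average and high trait scores.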